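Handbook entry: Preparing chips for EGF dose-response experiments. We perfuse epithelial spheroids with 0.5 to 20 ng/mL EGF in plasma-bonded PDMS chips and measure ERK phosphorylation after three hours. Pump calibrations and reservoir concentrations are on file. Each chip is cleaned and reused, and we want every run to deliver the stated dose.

A hastily obtained curve can understate EGF potency because PDMS captures protein, even after coating with MPC polymer from pure ethanol.

1. In a fume hood, coat with 0.5 wt% MPC polymer (Lipidure-CM5206) in 1:9 (v/v) ethanol/chloroform. Chloroform swells PDMS, probably anchoring the polymer, and the blocking withstands ethanol washes and heat sterilisation.
2. Dry to constant mass, because leftover chloroform harms cells.
3. Measure EGF recovery at the outlet, because the supporting evidence is limited and concerns albumin.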